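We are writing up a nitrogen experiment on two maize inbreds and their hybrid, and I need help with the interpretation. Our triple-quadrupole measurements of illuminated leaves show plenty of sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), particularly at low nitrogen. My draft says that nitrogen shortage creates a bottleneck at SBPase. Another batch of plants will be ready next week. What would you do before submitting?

I would spend that batch on ¹³CO₂ labelling. Only a small minority of the SBP measured in maize may be cycling, leaving your ratio several times too high. The remainder could be a separate pool or a compound that mimics SBP, and standards correct for neither.

Cover every genotype at both nitrogen levels, since differences in this fraction are unexplored and could produce your effect. Deliver humidified air with ambient-level ¹³CO₂, keeping growth light and temperature. Freeze-clamp without shading from ten seconds to an hour, and include unlabelled leaves.

Quantify all isotopologues and correct for natural ¹³C. Should SBP label as fully as neighbouring intermediates, your totals stand. Should everything label weakly, troubleshoot gas supply and photosynthesis. If SBP plateaus well below S7P, calculate f ≈ 1 − m₀ for each, where m₀ is the proportion still unlabelled. Publish (SBP × f_SBP)/(S7P × f_S7P) with the uncorrected values, stating that it assumes one fully renewed pool and one unlabelled pool.

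Meanwhile, see whether the treatments still separate when SBP is omitted. Reserve "bottleneck" for evidence that changing SBPase activity changes assimilation.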